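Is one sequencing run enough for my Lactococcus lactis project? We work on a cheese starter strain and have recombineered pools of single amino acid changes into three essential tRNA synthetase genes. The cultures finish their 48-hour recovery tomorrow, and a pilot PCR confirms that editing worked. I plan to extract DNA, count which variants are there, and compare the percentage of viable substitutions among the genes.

One run can do, provided it includes samples from about 15 further generations. Even after 48 hours, some cells with a broken synthetase gene may remain. Their disappearance follows a different schedule for each gene, so tomorrow's percentages could be both too high and in the wrong order.

Save tomorrow's pellet, expand overnight, and save another as time zero. Then serially dilute in triplicate, staying at or under OD600 0.5 and passing on approximately 1,000 edited cells per variant. Each passage contributes log2(final OD/starting OD) generations. Take pellets at totals of 5, 10 and 15, and freeze live cells at the end.

Sequence to similar depth per variant and plot the percentage of edits below about ten reads over time. Your endpoint is a generation by which all three plots have plateaued. Fifteen isn't established for Lactococcus, so be ready to resume from the frozen cells.

Report surviving substitutions over designed substitutions there, plus the change since recovery. Label steadily dwindling survivors separately, as they may be impaired or still disappearing.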